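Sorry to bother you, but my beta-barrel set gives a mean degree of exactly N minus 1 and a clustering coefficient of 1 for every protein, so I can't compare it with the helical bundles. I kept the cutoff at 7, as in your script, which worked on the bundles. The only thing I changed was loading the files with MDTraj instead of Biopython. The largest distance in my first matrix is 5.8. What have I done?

You have a units mismatch, because MDTraj works in nanometres and Biopython in ångströms. Your largest distance is really 58 Å, which is sensible for a barrel, and your cutoff has become 70 Å. Every residue is therefore connected to every other, giving exactly the degree and clustering you see. It is an easy one to miss.

Multiply the coordinates or distance matrix by 10 straight after loading, keep the cutoff at 7, and rebuild the graphs. Setting the cutoff to 0.7 also works, but converting keeps everything in the same units as your bundles. Consecutive Cα atoms should then be about 3.8 Å apart, and a Cα network should have a mean degree of roughly 7 to 8, or about two fewer if you exclude chain neighbours.

Before comparing the sets, run one helical bundle through both loaders and confirm that the node and edge counts match. If they differ, check that you are selecting the same chain and atoms, using "protein and name CA" for a Cα network so that calcium ions stay out. If you use compute_contacts, set scheme="ca" for that network, since the default measures the closest heavy atoms. Its default pair list also omits residues one or two positions apart, so supply the pairs explicitly if the original script included them. Your existing bundle results do not need redoing for this fix.

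If the two sets then overlap in degree and clustering, as is common at 7 Å, try both at Cα cutoffs near 5.5 Å with chain neighbours included. There, helices form triangles while sheets form few. Use small steps, since little beyond the backbone remains by 5.0 Å.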